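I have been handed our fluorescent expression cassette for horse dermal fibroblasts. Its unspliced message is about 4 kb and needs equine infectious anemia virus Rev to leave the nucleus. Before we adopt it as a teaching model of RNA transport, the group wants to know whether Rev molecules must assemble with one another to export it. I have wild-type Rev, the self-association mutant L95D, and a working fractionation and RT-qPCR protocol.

My first thought is to compare the two plasmids, but what would a failure mean? L95D also loses nuclear localization, so it fails even on messages that tolerate poor multimerization. I would see apparent dependence either way.

I need a mutant that reaches the RNA. For a message this long, I will make E109K, which localizes normally. It retains some self-association, so if export survives, I will follow up with full-length L95D carrying an SV40 nuclear localization signal just before the stop codon. That is the harsher test, although its localization recovers only partly and small losses will be ambiguous.

I cannot assume either behaves as expected in our fibroblasts, so I will check by immunofluorescence and co-immunoprecipitation of differently tagged copies. A short Rev-dependent control should stay active, and a long one should suffer.

Then I will titrate Rev and measure cytoplasmic, nuclear and total RNA against wild-type and no-Rev wells. A deficit clearly beyond the short control's supports dependence. Since dependence tends to grow with length, my answer will cover this cassette only.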